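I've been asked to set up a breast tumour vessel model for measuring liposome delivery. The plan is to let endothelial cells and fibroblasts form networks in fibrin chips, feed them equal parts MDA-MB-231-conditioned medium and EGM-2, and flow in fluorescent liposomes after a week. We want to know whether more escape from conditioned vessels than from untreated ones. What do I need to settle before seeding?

My liposomes need open vessels, so equal parts worries me. With HCT116 medium, half or more distorts networks and makes perfusion unreliable, on qualitative evidence, whereas a third widens them and preserves flow. The cutoff for my breast line is unknown. Maximising αvβ3 in plates won't find it, since with HCT116 that marker goes on rising into doses that perfuse poorly. I'll pilot zero, a third and a half, plus half cell-free medium, and check dextran flow and width on day seven. If a third alters shape and perfuses reliably, I'll use it. If it fails while controls flow, I'll go lower.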